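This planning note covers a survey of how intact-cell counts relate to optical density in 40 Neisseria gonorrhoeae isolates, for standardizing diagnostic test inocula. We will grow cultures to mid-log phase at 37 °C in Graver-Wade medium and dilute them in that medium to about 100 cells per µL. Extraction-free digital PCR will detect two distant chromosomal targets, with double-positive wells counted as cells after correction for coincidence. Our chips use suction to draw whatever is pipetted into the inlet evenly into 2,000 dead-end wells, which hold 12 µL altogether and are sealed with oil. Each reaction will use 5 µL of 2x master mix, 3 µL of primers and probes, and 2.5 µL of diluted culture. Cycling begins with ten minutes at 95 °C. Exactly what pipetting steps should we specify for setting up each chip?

My first thought is to combine everything in a tube and load it, but I need to consider what makes a well double-positive. Two distant targets reliably travel together only while the cell holds them together. If it lyses before partitioning and its chromosome breaks, they can enter different wells, and a cell that was intact in the culture goes uncounted.

Could that happen here? Dilution in Graver-Wade medium should protect the cells, and the 95 °C step comes after sealing. Premixing, however, exposes them to a PCR buffer that is typically alkaline and may contain detergent. Gonococci autolyze readily, and isolates vary in that tendency. An apparent difference in cells per optical density could therefore reflect survival in master mix. Coincidence correction would not recover those cells, and working quickly would only shorten the exposure.

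Does the chip require premixing? It draws whatever enters the inlet evenly into dead-end wells, so I should be able to load cells first and reagents second. Any lysis would then occur with both targets already confined. The total is 2.5 + 5 + 3 = 10.5 µL, within the 12 µL capacity, and diffusion should mix such small volumes during the initial heating.

Crowding doesn't worry me, since 2.5 µL × 100 cells per µL gives 250 cells, and 250/2,000 is 0.125 per well. Multiple chromosome copies within a cell still give just one positive well.

I would therefore specify sequential loading. Mix 5 µL of master mix with 3 µL of primers and probes in a cell-free tube. Gently invert the freshly diluted culture, pipette 2.5 µL into the inlet under suction, and let it enter the wells. As the inlet empties, add the 8 µL of reagents with a fresh tip, without introducing air. Once that has entered, add the sealing oil and begin cycling.

I expect this to preserve intact-cell counts better, though I am only moderately sure that premixing would cause appreciable loss. Before the survey, I would compare both loading orders on a few isolates, checking for even amplification across the chip and fewer single-positive wells with cells loaded first.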